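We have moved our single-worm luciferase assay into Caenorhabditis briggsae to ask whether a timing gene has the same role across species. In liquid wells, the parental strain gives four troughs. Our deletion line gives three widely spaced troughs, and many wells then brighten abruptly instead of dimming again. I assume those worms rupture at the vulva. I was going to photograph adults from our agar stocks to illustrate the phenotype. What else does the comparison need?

Take your photographs of worms from the assay wells, and start with their heads. In C. elegans, brightening in place of a trough can accompany pharyngeal cuticle that fails to come away, even in a strain that looks normal on agar. Assuming rupture could therefore create a false species difference in molt number. The evidence is narrow and the extra light is unexplained, so this needs checking directly in C. briggsae.

Number the troughs within each trace, since your mutant runs slowly. End a fresh run once wells brighten, and mount those worms individually, noting their well positions. Mount deletion animals without the brightening too.

Under Nomarski optics, look for old cuticle tethered through the mouth plug or a partly pulled-out pharynx. Then check the vulva for extruded tissue.

Score a tethered worm as having completed three molts and attempted a fourth. Score a ruptured worm as having at least three, because rupture could hide later molts. Compare the species on both attempted and completed counts, under matched and stated culture conditions.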